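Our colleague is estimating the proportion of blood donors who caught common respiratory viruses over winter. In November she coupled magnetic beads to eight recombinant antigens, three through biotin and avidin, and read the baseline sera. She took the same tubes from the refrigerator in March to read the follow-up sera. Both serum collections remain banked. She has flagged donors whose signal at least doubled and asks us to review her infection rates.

A March-to-November ratio combines change in the donor with change in the beads. During four refrigerated months, less stable antigens, especially avidin-captured ones, can drift upward or downward, creating or hiding apparent infections. Plate-wide normalisation cannot undo opposing shifts.

Before reporting rates, she should couple new beads and retest each donor's pair together. To cover the weeks of retesting, she should freeze single-run aliquots at −80°C directly after blocking, shielded from light. A full plate takes 60,000 beads per region, stored in pH 7.4 PBS containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Each aliquot gets one thaw.

One set should remain refrigerated for a next-day comparison with thawed beads, using positive serum titrated in triplicate. Any antigen whose curves separate, or whose coefficient of variation between conditions regularly exceeds 10%, needs small fresh couplings instead.

Six months frozen is a working allowance without a published time course behind it. She should therefore plot every antigen's response to freshly thawed control serum, plate by plate, and query increases as seriously as decreases.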